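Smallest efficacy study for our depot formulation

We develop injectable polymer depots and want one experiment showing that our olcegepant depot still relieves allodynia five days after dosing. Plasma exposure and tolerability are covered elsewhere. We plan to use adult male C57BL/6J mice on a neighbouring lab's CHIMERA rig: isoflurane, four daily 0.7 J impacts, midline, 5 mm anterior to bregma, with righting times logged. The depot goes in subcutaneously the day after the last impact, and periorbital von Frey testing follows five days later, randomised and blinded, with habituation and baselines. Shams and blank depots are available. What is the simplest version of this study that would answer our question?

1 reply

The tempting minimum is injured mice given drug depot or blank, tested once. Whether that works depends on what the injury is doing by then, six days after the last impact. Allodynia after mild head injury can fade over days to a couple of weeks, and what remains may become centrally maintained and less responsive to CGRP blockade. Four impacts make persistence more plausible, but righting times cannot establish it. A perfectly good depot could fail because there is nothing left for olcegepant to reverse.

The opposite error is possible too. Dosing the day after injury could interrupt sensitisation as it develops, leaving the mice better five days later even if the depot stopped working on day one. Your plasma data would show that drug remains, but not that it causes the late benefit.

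Both worries presuppose that these impacts sensitise the face in the first place, and nothing you describe shows that for a site 5 mm anterior to bregma. Hitting nearer the tested skin might seem to help, but this is a point that only an experiment could reveal. Where it has been tested, that forward site tends to leave periorbital thresholds near sham, while the same impacts over bregma lower them clearly. Mice are equally slow to right in either case. The evidence is thin and the reason untested, but the risk is a study in which a good depot has nothing to act on.

Aim over bregma, and run a small pilot against shams on your neighbours' rig, testing six days after the last impact. If it shows allodynia, use its variability to size three groups: sham with blank, injured with blank and injured with drug depot. To address lasting effects of early blockade, give the injured blanks one conventional olcegepant dose when the depots go in, with vehicle for the others. Then keep your single blinded test on day five.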